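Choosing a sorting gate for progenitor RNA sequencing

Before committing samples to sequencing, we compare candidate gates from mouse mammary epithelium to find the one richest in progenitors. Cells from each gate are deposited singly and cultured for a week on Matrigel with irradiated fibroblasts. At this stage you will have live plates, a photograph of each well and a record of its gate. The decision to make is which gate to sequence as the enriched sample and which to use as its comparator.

1. Note which wells show structures on day 7, and leave them unfixed. Do not rank gates yet. A gate that makes tiny clones looks depleted even when it is rich in progenitors, and roughly half of productive luminal wells may appear blank.

2. Collect every well individually, blank ones included. This matters most, because the overlooked progenitors are in those wells. Apply 5 mg/ml dispase for 60–90 minutes at 37°C, follow with 0.25% trypsin/EDTA for 3–4 minutes, and pipette to separate the cells.

3. Seed each harvest in adherent culture with irradiated fibroblasts and mammary colony medium containing serum and EGF. Include 10 µM Y-27632 and incubate in 5% oxygen, or basal colony-forming cells will be underdetected.

4. Use the entire harvest for small or unseen clones so that scarce cells are kept. For large clones, plate a recorded fraction so that colonies remain countable.

5. Count epithelial colonies after 6–7 days, and call the source well positive if any grew. Rank gates by positive wells divided by assayed wells, since this frequency is what enrichment means.

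6. Divide each positive well's colony count by its plated fraction to obtain output. Give the median and distribution separately from frequency, because outputs cover orders of magnitude and a gate can hold few but prolific progenitors.

7. Tabulate appearance against colony growth for each gate. The twofold luminal shortfall is known from only one culture system, so you need your own measurement.

8. Repeat the ranking with several colonies required per positive, since an undivided founder could give one. If the order changes, treat your choice as uncertain.

9. Run direct colony assays on freshly sorted cells before sequencing fresh material, because culture can activate potential that was dormant at sorting. Do not label any gate as stem cells without transplantation.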